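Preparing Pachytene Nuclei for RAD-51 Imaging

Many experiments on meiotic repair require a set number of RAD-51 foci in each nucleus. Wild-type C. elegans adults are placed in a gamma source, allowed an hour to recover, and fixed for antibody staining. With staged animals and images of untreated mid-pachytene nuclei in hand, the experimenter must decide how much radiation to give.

These nuclei gain only about 0.7 foci per Gy, roughly a third of what standard break yields imply, so doses calculated from breaks fall short. Work from counts instead, expecting about 12 at 10 Gy and 25 at 30 Gy. Between those doses, use Gy ≈ (target foci − 5) / 0.7, which gives about 16 Gy for 16 foci. Exposures of 60 Gy or more also redistribute foci along chromosomes. The values reflect one laboratory, with mixed findings elsewhere, so verify them with a pilot spanning 0 to 45 Gy and interpolate from your own counts.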